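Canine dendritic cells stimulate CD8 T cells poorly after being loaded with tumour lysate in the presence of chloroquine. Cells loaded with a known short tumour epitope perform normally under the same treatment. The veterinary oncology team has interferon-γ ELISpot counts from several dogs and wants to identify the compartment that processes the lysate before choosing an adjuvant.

Spot counts reflect MHC-I abundance as well as processing, and excess short peptide can mask MHC-I loss. Limited human evidence suggests chloroquine causes such loss, so check it in dogs.

Stain the restricting MHC-I molecule after each inhibitor under assay conditions. Subtract background and divide treated by vehicle fluorescence for each animal. A decrease leaves the cause of inhibition unresolved.

Locate processing using proteasome and cathepsin S inhibitors that spare MHC-I and viability. Draw separate conclusions with and without LPS given alongside lysate, since TLR4 activation may redirect antigen to proteasomes.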